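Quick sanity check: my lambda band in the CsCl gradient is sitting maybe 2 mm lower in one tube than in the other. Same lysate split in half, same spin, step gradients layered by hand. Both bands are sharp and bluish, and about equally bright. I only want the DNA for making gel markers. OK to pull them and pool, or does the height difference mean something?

Yes, pull them and pool. In a step gradient, lambda collects at or near an interface, so its height depends on how much of each layer went in. In a 14 mm wide tube, 2 mm is only about 0.3 mL, which hand layering and a little mixing can easily account for. Two sharp, bluish, equally bright bands are just what you want.

From here, I would do the following:

1. Put tape on the tube to limit leaks, make sure the top is open, and puncture just below the band with a 21 gauge needle, bevel up. Draw each band in about 0.5 to 1 mL. The phage keeps well in CsCl at 4 °C if you need to pause.
2. Dialyse the pool twice, for an hour or more each time, against 1,000 volumes of 50 mM Tris pH 8, 10 mM NaCl and 10 mM magnesium chloride.
3. Add EDTA to 20 mM, proteinase K to 50 µg/mL and SDS to 0.5%, then incubate for an hour at 56 °C.
4. Extract once each with phenol, phenol/chloroform and chloroform. Mix by inversion and use wide-bore tips, since shearing will smear your largest marker bands.
5. Add a tenth volume of 3 M sodium acetate and two volumes of ethanol, spool the DNA, and rinse in 70% ethanol. Dissolve it overnight in TE without letting it dry hard. Dialysing into TE instead is gentler if you also want an intact 48.5 kb marker.

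Digest a microgram as a trial before committing the batch. For HindIII markers, heat to 65 °C for five minutes and chill on ice before loading, or the cohesive ends will join the 4.4 kb fragment to the 23 kb one and leave that smaller band faint.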